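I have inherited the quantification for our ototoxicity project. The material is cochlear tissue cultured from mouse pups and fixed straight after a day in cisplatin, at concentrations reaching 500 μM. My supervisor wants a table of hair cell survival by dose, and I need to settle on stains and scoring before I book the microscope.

Ordinarily I would tally MYO7A-positive cells, but at our top dose that could label an almost complete epithelium as dead. The protein can become nearly invisible in intact cells, presumably because its synthesis stalls.

So I need phalloidin and a DNA dye. My rule will be that a bundle or cuticular plate over a whole nucleus counts, even with a dark MYO7A channel. I'll log brightness separately.

Since this rests on little evidence, I'll also request cultures given another 24 hours without cisplatin. Nearly normal staining with unchanged structural counts would show that the cells had only faded.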